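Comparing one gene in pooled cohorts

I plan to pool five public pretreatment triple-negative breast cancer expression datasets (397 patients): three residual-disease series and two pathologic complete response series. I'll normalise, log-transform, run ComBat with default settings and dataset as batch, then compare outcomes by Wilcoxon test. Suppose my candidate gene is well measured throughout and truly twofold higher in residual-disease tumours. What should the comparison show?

The twofold difference starts in the tumours and becomes about one unit on a log2 scale. On its way into the public files, each measurement also acquires a study-specific offset from sample handling, platform and processing. Such offsets can easily reach a log2 unit, enough to hide, double or reverse the difference, so some correction is needed.

However, each series as described contains only one outcome. The gene's mean in a residual-disease series is its baseline plus the technical offset plus the biological unit, while its mean in a complete-response series is just baseline plus offset. Normalisation and log transformation largely preserve the biological unit, but it travels entirely as a difference between datasets.

ComBat is where it is lost. With default settings and no outcome covariate, it estimates each dataset's shift for that gene and subtracts it, bringing all five towards a common mean. It cannot tell the biological part of the shift from the technical part. Empirical Bayes shrinkage could leave a remnant, but with about 80 patients per dataset on average, the estimates will be shrunk only slightly, leaving roughly a few percent of the original gap. The Wilcoxon test then receives mostly variation among patients within each study, which contains no outcome contrast.

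Adding outcome as a covariate cannot rescue this, because outcome is completely determined by dataset and the model is not identifiable. Skipping correction retains the biology but leaves it mixed with the study offsets.

The comparison should therefore show almost no difference, with a fold change near one and most likely a nonsignificant p-value, despite the true twofold effect. That result would say nothing against the gene. A valid test needs cohorts containing both outcomes, possibly the full parent studies if these series are subsets, with the difference estimated within each cohort and then combined.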